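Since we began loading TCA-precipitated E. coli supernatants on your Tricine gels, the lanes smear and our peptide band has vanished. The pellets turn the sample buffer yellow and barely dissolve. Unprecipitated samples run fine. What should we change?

Residual TCA is almost certainly the problem. It turns bromophenol blue yellow, keeps the pellet from dissolving and distorts the lanes. For samples already prepared, add 1 M Tris base in 1 µL steps until they turn blue, then heat and vortex.

For the next batch:

- Precipitate with 10% TCA on ice for 30 to 60 minutes, then spin cold at about 15,000 g for 15 minutes. Spin again briefly and remove the last droplets.
- Wash twice with 1 mL of ice-cold acetone, breaking up the pellet and spinning each time.
- Air-dry for only about 5 minutes, since overdried pellets resist dissolving.
- Dissolve in sample buffer at 70 °C for 10 minutes, and spin before loading. If blue samples still smear, load less.

If the lanes recover but the band doesn't, the peptide may be staying in the TCA supernatant or dissolving in the washes. Run a known amount through the procedure beside an equal untreated amount to check. Adding 0.02% sodium deoxycholate before the TCA helps with dilute samples, while C18 extraction is a better choice for very small peptides. If your band is already clear enough without concentration, simply skip the precipitation.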